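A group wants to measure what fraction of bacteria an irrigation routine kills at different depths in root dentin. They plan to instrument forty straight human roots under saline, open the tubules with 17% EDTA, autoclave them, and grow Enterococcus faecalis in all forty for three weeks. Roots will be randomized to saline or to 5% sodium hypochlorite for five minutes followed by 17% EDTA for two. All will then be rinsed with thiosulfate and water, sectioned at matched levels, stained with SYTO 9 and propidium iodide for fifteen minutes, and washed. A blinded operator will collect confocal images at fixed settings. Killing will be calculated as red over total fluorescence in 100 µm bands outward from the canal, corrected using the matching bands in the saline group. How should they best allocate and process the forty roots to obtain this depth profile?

Red over total fluorescence measures killing only if the light comes from bacteria and dead bacteria remain stainable. Randomization and matched levels take care of anatomical differences between roots, and blinding with fixed settings limits operator bias. Thiosulfate stops residual hypochlorite from continuing to kill or bleaching the dyes, so I can set those concerns aside.

What thiosulfate cannot do is reverse changes already made. Hypochlorite attacks collagen and EDTA removes mineral, which can alter both the fluorescence of dentin and its retention of dye. Every root receives EDTA initially, but only the treated group receives this later sequence. Its effects will be strongest beside the canal and fade outward, just as killing should. If treated dentin holds more red dye, I could obtain a convincing depth profile with no bacteria present. The saline group cannot correct that, and with all forty roots infected, nothing would expose it.

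The same chemistry acts on the cells. Hypochlorite can dissolve bacteria or damage their nucleic acids until neither dye binds well. If ninety of a hundred cells die and eighty of those go dark, I see ten red and ten green, and calculate 50% killing when the truth is 90%. I cannot predict which distortion will dominate, and more infected replicates would only make a biased curve more precise.

I would therefore randomize twenty-four roots to the main comparison, twelve per arm, and spend sixteen on two controls. Eight would spend the three weeks in sterile medium, with four then receiving each irrigation, to supply backgrounds for subtraction from each channel in each band. The other eight would be infected and heat-killed before irrigation, again four per arm, to show whether dead cells stay visible. All would be stained and imaged identically. Four roots per condition will reveal only sizeable artifacts, but those are the ones that would change the conclusion. I would report a killed fraction wherever the dead-cell signal survives treatment, and elsewhere only the loss of green signal relative to saline.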